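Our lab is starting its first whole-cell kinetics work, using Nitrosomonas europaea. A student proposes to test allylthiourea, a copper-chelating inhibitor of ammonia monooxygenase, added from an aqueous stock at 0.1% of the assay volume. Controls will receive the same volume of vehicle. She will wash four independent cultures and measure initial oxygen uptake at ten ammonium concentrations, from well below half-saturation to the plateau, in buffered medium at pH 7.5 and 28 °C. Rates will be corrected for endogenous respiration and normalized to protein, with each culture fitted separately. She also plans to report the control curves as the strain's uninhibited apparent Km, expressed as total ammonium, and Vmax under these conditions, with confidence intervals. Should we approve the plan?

The reported constants will come from oxygen slopes plotted against added ammonium. For those to describe uninhibited cells, the oxygen uptake must reflect ammonia oxidation, the substrate concentration must be close to its nominal value, and the control treatment must leave the enzyme alone.

The vehicle is the first candidate for trouble. Ammonia monooxygenase is known to oxidize, or be inhibited by, many small organic compounds, so an organic solvent could distort every control curve while leaving the inhibitor comparison looking sound. Here the stock is aqueous and makes up only 0.1% of the volume. The controls effectively receive a trace of water, so that concern falls away.

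Substrate identity is the next. The enzyme is understood to use free ammonia, whose share of the total depends strongly on pH and also on temperature. Both are fixed, the medium is buffered, and the constant is explicitly reported as total ammonium under those conditions. Washing removes carried-over ammonium and nitrite, while initial rates limit acidification and depletion of substrate or oxygen.

Oxygen uptake also includes consumption by the terminal oxidase, so it is not a direct measure of the monooxygenase alone. During steady ammonia oxidation, however, the two are coupled, and endogenous respiration is subtracted. Transport and reductant supply may shape the curve, but that is already allowed for by calling the result an apparent Km of whole cells. No claim about purified enzyme is being made.

Finally, the fit could be poorly constrained or its intervals misleadingly narrow. Ten concentrations running from well below half-saturation to the plateau constrain both parameters, and separate fits to four independent cultures give intervals that reflect biological variation. Normalizing to protein accounts for differences in cell density.

None of these routes offers a credible way for the recorded values to depart from what the student says they represent. The plan can be approved as written, with good confidence, including reporting the control curves as the strain's uninhibited apparent Km and Vmax under the stated conditions.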